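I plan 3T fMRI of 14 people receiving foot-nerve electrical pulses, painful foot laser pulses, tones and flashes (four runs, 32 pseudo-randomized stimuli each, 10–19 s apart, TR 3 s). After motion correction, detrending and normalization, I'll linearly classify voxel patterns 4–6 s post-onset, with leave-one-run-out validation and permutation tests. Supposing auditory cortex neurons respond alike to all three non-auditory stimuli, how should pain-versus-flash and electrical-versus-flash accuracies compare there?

If the neurons respond alike, any decoding must come from something else that tracks stimulus type. One candidate is a flinch to the laser. Motion correction leaves residual artefacts, and a consistent flinch would survive both cross-validation and permutation testing. To favour pain, though, it would have to leave a repeatable pattern in auditory cortex 4–6 s after onset. Brief foot pulses usually cause small, variable head movements that end well before then, and spin-history effects fade quickly at a 3 s TR. Electrical pulses can cause twitches too, so I wouldn't expect motion to separate the comparisons.

Another candidate is signal from the parietal operculum and posterior insula, which respond to both foot stimuli and lie beside auditory cortex. A generous mask could include their signal through partial voluming or shared veins. That would tend to lift both accuracies, and with unsmoothed data it should mainly affect border voxels, so check the mask against each person's Heschl's gyrus.

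Under your supposition, I'd expect the two accuracies to be similar and close to the 50% chance level, with no reliable advantage for pain, provided the voxels really lie within auditory cortex.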